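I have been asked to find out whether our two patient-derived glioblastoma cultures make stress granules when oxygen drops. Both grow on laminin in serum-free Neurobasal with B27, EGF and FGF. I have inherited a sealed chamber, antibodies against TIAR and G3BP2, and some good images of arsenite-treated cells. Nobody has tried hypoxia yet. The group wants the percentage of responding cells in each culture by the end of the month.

My first decision is what the cells will sit in. Gassing them as they are could give a false negative, because Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent hypoxic granules. Antioxidant activity might explain this, though that is unproven. Antioxidant-free B27 would leave the pyruvate behind, as would degassing, and my arsenite images only vouch for the stain. Without pyruvate, most cells may respond within an hour.

1. I will grow the cultures normally. About an hour before hypoxia, I will rinse them and switch to serum-free, high-glucose DMEM with glutamine and no sodium pyruvate. Normoxic controls get identical handling, and any drug or vehicle would go in now.
2. Just before gassing, I will remove half the medium to reduce dissolved oxygen.
3. I will flush for ten minutes to get below 1% oxygen, using nitrogen with 5% CO2 to protect pH. These are primary cells, so I will start with one hour in total and reflush halfway. An established line would get two hours.
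4. I will fix as soon as the lid comes off, since granules dissolve within 15–30 minutes in air.
5. I will count cytoplasmic foci carrying both markers in about ten fields and at least 100 cells per condition, in triplicate, recording percent positive cells and granules per positive cell.

The evidence for this effect is narrow, and I do not know the inhibitory concentration in our cells. Each culture therefore needs a pilot in growth medium, pyruvate-free DMEM, and that DMEM plus 1 mM pyruvate, all with and without hypoxia. The add-back matters because my switch also withdraws B27 and growth factors.

I will keep the shortest exposure that gives a clear response with negative normoxic controls. If the group also cares about behavior in Neurobasal, I will report that condition with its pyruvate content.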